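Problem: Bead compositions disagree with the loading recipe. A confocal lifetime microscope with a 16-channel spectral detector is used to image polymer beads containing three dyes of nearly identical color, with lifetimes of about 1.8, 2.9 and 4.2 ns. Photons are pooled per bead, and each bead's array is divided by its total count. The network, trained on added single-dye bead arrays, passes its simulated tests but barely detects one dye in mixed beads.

One divisor per bead leaves the relative heights of the sixteen channels intact. The network has probably learned those small spectral contrasts, which mixed beads may not match. Simulated tests contain no such mismatch.

To fix this, switch off the same photon-starved channels throughout, since scaling would inflate their noise. Rescale each remaining channel's decay to peak at one, both in measured beads and in training arrays after addition, then retrain. Success on your microscope is not assured, so judge the old and new models against beads of independently verified composition.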